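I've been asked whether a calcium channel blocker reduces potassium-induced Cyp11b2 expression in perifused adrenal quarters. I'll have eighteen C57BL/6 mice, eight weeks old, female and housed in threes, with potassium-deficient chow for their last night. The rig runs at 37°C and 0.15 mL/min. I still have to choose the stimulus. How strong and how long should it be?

I'm relying on an excised organ to respond, and that can depend on whose organ it is. With unresponsive donors, there would be nothing for a drug to reduce. In this assay that happens with males, whose fragments, for unknown reasons, show no detectable induction on going from 3 to 5 mM K+ for 90 minutes.

Mine are females, of the age, strain and diet in which that step roughly doubles the transcript, so the standard stimulus will do.

I'll assign six each to vehicle, blocker and the usual 10 nM tacrolimus control. After 30 minutes of equilibration and 60 of treatment, one gland per mouse gets 5 mM for 90 minutes with treatment continuing, and the other stays at 3 mM.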